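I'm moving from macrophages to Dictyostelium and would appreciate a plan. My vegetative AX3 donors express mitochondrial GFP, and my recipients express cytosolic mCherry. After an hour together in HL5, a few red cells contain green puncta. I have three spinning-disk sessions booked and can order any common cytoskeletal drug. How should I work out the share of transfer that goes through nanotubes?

Make 50 µM cytochalasin D your nanotube-free condition. The latrunculins you may know from mammalian work are unsuitable here. Dictyostelium makes tubes in 5 µM latrunculin A, and 10 µM latrunculin B raises their number around 25-fold, possibly because microtubules support them. The induced tubes can hold mitochondria, so using that dish as background could shrink your estimate or turn it negative.

1. At each session, start from an independent culture and set up four mixed dishes: vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and both drugs. Tubes are ordinarily so uncommon that you need latrunculin to prove you can see them, and the combination to prove you can block them.
2. Equalize the solvent. With stocks of 20 mM cytochalasin and 10 mM latrunculin, bring everything to 0.35% DMSO.
3. Allow 20–60 minutes at 22 °C, and maintain the drugs throughout transfer and imaging. Latrunculin's effect mostly fades within half an hour of removal.
4. Record at least ten fields per dish with z-steps of 0.2–0.5 µm. Keep the cells alive, as fixing harms tubes.
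5. Score thin cell-to-cell links that run at least partly above the glass. Use brightfield or a freshly added membrane stain, because actin labels turn patchy.
6. Work out 100 × tubes / cells and 100 × connected cells / cells. Aim for 1,000 cells per condition. Finding none in N cells puts the approximate 95% upper limit at 300/N tubes per 100 cells, assuming independence.
7. Proceed if latrunculin alone gives many tubes and both cytochalasin dishes give essentially none. Otherwise, adjust dose or timing. This check matters because the supporting evidence is narrow and does not establish that cargo transfer falls.
8. Subtract the percentage of GFP-positive recipients under cytochalasin from the vehicle percentage. Divide by the vehicle percentage to obtain the share.

Present that share as cytochalasin-sensitive, since the drug can also impede engulfment and migration. To establish the route, capture mitochondria moving through a tube into a recipient.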